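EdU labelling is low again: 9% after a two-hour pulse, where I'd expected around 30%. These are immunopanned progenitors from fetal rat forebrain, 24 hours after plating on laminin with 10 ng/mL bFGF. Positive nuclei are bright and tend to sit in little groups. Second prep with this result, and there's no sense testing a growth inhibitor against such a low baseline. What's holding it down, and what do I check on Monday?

Most likely only a minority of your cells are cycling progenitors. Bright nuclei say the EdU detection works, and little groups suggest pockets of dividing cells among nondividing ones. Fetal forebrain is full of young neurons, which can come through panning, especially with A2B5. In cortical preps they can be most of the A2B5-positive cells even after PSA-NCAM depletion, so stricter panning won't clear them. Next I'd suspect a lag after trypsin release, then inadequate mitogen, since bFGF fades quickly at 37°C and oligodendrocyte precursors also want PDGF.

On Monday, stain your EdU coverslips or spares for Ki67, Tuj1 and Sox2 (Olig2 if you're after oligodendrocyte precursors). If about 30% of the progenitors are labelled and the rest of the culture is Tuj1-positive, it's purity. For A2B5-panned cells, expand for about a week on fibronectin/laminin in serum-free medium with 10 ng/mL bFGF, passaging twice, as neurons attach and survive poorly there. Leave out PDGF-AA, which can keep them alive, and recheck Tuj1 afterwards.

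If most cells are progenitors but few are labelled, it's recovery or medium. Compare your current bFGF with a fresh aliquot at 20 ng/mL daily, with and without 10 ng/mL PDGF-AA. Plate evenly at about 20,000 cells per cm² and pulse at 24, 48 and 72 hours. A rise everywhere suggests recovery, while a rise only with fresh factors implicates the mitogen.

Start the inhibitor once labelling plateaus, and score EdU within the marker-positive cells so that variable purity can't pass for a drug effect.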